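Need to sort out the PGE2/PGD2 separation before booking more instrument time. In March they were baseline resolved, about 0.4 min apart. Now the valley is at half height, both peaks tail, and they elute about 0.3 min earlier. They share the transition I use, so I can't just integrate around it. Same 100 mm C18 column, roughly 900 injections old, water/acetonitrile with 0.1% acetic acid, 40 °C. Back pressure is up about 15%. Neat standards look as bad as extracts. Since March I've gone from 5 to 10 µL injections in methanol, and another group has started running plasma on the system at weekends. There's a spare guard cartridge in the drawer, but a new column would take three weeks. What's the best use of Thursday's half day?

Test the injection first. Ten microlitres of methanol is a strong solvent plug, especially on a 2.1 mm column, and could explain both the earlier elution and the lost resolution. Inlet fouling from the plasma work is next, and fits the tailing and higher pressure. You may well have both.

Make fresh mobile phase, since too little acid also shortens retention, and purge the lines thoroughly. Reseat the column fittings in case the weekend changeovers have left a gap. Then inject the same mass of mixed standard in 10 µL methanol, 5 µL methanol and 10 µL starting mobile phase, in duplicate. Use a fresh PGD2 dilution, as it degrades in water.

If the smaller or weaker injection restores the separation, reconstitute in starting mobile phase from now on. Check recovery if you also measure less polar lipids, for which 5 µL of methanol may be better.

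If all three look bad, fit the spare guard and repeat the weak solvent injection. Lower pressure and sharper peaks point to the old guard. Failing that, disconnect from the MS, remove the guard and wash the column with about 20 column volumes each of 10% acetonitrile, pure acetonitrile and isopropanol, slowing the flow for isopropanol. Backflush only if the manufacturer allows it, then return through acetonitrile and re-equilibrate.

Keep the last hour for a retest and a real extract. If the valley persists, order the column that day and try 2 to 5 µL injections with a shallower gradient meanwhile. Either way, take your column off before weekends.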